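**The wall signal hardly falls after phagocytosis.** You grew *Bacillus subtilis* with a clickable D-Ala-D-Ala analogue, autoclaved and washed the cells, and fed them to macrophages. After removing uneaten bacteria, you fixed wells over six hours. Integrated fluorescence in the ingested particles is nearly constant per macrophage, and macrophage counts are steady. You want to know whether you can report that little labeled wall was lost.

Yes, you can. A level signal misleads when living bacteria keep incorporating probe retained after washing, replacing label as quickly as they lose it. Exposing that requires a chase with a reversible synthesis inhibitor, followed by washout to look for returning label. Your bacteria were autoclaved, so they cannot build wall, and an inhibitor would add nothing. Subtract background, plot total particle fluorescence per macrophage against time, and report the fraction remaining. State that the result describes heat-killed cells over six hours.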